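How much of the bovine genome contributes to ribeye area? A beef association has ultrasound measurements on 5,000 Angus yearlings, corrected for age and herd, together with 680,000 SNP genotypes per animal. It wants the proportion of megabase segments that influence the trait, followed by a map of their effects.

Suppose causal loci occupy a fraction P of W windows, and about k SNPs capture each occupied window's contribution. A SNP contributes roughly Hσ² to additive variance, where H is mean heterozygosity and σ² is the effect variance. Summing gives Va ≈ P × W × k × H × σ². For a starting value P₀, the prior mean of σ² is thus Va/(H × P₀ × W × k).

Records also contain noise. With over a hundred SNPs per animal, empty windows can apparently fit it, driving estimated P toward one. Letting σ² vary by window gives two ways to silence a window, so P lingers near P₀.

Since removing markers moves no causal locus, thin evenly to about 50,000 SNPs and keep σ² common. Within included windows of m SNPs, admit each with probability min(1, k/m), using k = 10. With w windows included, sample P from Beta(1 + w, 1 + W − w). Then fix P at its posterior mean and restore all SNPs, using k = 2 and a recalculated prior.

Recovery is unproven for real traits, so compare distant starts and simulate known proportions on these genotypes.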